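Anyone counting vesicles, the tiny membrane sacs shed by cells, would expect detergent to abolish their signal. Yet in assays that register two surface proteins on one particle, Tween-20 can raise the count. It probably breaks each sac into several scraps that still bear both proteins.

An assay needs only the feature it recognizes, so damage to a specimen is a poor guide to what remains detectable.

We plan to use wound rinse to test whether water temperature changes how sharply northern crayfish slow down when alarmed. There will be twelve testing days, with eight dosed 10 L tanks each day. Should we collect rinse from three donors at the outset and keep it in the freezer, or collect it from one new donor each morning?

Daily collection assumes that harsh handling leaves nothing to detect. Freezing corresponds to the detergent, and the crayfish's chemical senses to the assay, although there is no reason to expect a stronger signal here. If enough cue persists, daily collection wastes nine animals and adds donor variation to the daily results.

Prefer the single pool. Frozen rinse can remain active for about a month, even at one donor per 10 L. The reason is unknown and laboratories disagree, so verify your batch.

1. Chill three donors, including both sexes, for ten minutes and kill them by midline splitting.
2. Cut across both claw palms and three abdominal joints, flushing each cut face with 10 mL of water.
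3. Filter, pool and immediately freeze daily aliquots at −20°C.
4. Thaw one daily, dilute tenfold, and give 20 mL per tank within 3.5 hours.
5. Confirm beforehand that it slows animals more than water does, and repeat that comparison throughout.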